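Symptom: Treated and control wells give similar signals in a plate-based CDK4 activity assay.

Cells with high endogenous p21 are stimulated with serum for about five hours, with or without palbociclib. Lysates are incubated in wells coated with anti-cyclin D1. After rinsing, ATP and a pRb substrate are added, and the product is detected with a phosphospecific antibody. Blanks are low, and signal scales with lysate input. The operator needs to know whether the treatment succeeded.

Likely cause: The plate may be working correctly. Coated wells act like a cyclin immunoprecipitation, and rinsing should release palbociclib from kinase that still carries phospho-T172. Treatment also seems to leave this active kinase unattached to p21, its usual partner. Anti-cyclin D1 captures it regardless, so the loss seen with p21 capture goes undetected.

Action: Leave the concentration unchanged until you have measured phospho-pRb against total pRb in the original lysate. A reduced ratio indicates cellular inhibition, even with a flat plate signal.

Next, load equal portions of lysate into anti-p21 and anti-cyclin D1 wells. Elute duplicates to quantify CDK4, cyclin and p21. List captured CDK4 beside signal per captured CDK4, since normalizing alone conceals shifts between pools. Expect activity to decrease only with p21 capture. That decrease is supportive, but CDK2 or CDK7 inhibitors also produce it.

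Verification: Cells kept in roscovitine throughout stimulation should lose cyclin-bound T172 phosphorylation. These expectations come from bead precipitations in a single line, so confirm your plate results once with beads and two-dimensional gels.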